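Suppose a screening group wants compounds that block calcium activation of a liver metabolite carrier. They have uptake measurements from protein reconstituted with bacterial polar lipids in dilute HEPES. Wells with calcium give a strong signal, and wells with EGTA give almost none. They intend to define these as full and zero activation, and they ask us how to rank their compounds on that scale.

Uptake into anionic liposomes depends on the membrane's counter-ions as well as the protein. At low salt, chelation alone can silence transport, and calcium can restore it without any sensor. Their scale may therefore measure membrane rescue.

Before ranking anything, they should remake the vesicles with magnesium and hold free Mg²⁺ near 1.5 mM in every well. They should also test the carrier with its sensor deleted. Only a calcium response that survives magnesium and requires the sensor is worth screening against. If none remains, this assay offers no activation to block.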